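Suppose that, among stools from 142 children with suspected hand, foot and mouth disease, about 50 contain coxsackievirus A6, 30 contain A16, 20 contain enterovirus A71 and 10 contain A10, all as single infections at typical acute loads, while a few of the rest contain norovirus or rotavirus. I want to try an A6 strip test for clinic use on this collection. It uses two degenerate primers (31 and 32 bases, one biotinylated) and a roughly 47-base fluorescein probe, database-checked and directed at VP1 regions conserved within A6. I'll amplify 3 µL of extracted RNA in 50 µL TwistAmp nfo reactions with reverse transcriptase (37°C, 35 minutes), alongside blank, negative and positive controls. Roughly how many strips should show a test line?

Recombinase amplification at 37°C tolerates a few mismatches, so cross-reaction with the 60 other enterovirus samples is worth considering. However, VP1 differs between these types at roughly 30% or more of its nucleotides, which would typically put many mismatches in each primer and the probe. A test line requires both amplification and enough probe pairing for Nfo cleavage, yielding a product carrying biotin and fluorescein. A16, A71 and A10 are unlikely to meet both requirements, and norovirus and rotavirus have no comparable target. Meanwhile, acute A6 loads should be readily detected, with the degenerate primers covering variation within the type. Expect about 50 of the 142 strips to show a test line.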